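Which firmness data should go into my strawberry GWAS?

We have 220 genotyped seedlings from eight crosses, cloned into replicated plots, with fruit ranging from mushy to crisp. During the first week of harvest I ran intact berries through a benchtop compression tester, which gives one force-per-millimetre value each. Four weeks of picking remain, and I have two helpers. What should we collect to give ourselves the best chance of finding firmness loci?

Score skin and flesh separately by hand, and make those your two primary traits. The tester looks more rigorous, but it can miss loci that trained fingers detect. A possible reason is that squeezing a whole berry mixes skin, flesh, size and turgor, while some loci push skin and flesh in opposite directions.

Practise together until you agree on a thumb rub for skin (1 is very fragile, 9 very strong) and a gentle squeeze for flesh (1 is very soft, 9 very firm). Score three ripe primary or secondary berries per plot on picking day, after their compression readings. For each trait, fit genotype as fixed, with date and assessor random, and map the adjusted means weighted by replication.

The evidence for this is narrow, so check it in your crosses. Compare the methods on broad-sense heritability and on genomic prediction of held-out genotypes over about 100 random 80:20 splits. Stop scoring only if the tester does at least as well on both. A positive correlation with your scores won't establish that.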